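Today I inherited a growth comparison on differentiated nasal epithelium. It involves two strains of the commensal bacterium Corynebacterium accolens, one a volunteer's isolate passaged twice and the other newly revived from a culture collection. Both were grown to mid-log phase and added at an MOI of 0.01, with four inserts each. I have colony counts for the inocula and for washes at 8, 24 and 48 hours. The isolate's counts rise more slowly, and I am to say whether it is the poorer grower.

Different passage histories and a lone MOI of 0.01 make me pause. With viruses, that combination can mislead, because one stock may hold more defective interfering particles. They escape titration, enter cells alongside intact virus and compete for its replication machinery. I would then want several doses, anchored at 0.001, and would distrust a deficit that showed up only at the upper ones.

These are bacteria, though. Each divides using its own machinery, and there are no defective viral genomes borrowing a helper inside a shared host cell. Diluting the inoculum to avoid such coinfection would serve no purpose, so I can analyze the experiment as it stands.

I will confirm from the inoculum plates that the starting numbers were similar, take logs of the counts, and fit strain, time and their interaction, with insert as a random effect. Then I will report the difference in growth with its confidence interval. If the slower rise holds up, my answer is that the isolate grows less well under these conditions.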